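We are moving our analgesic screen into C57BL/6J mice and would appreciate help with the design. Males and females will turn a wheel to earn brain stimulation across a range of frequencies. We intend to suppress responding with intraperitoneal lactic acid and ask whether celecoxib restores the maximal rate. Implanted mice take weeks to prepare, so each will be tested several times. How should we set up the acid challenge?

Run a small ascending-concentration pilot in each sex before giving any celecoxib. In young Fischer 344 rats, 1.8% acid cuts maximal rate in females but not males, while the 5.4% that works in males may, on limited evidence, suppress females for weeks. Results differ between labs, and those concentrations cannot be assumed to suit mice. An unchecked shared strength could leave one sex with nothing to reverse or the other unfit for retesting.

Train the mice until maximal rate and the frequency for half-maximal responding are stable, for instance within 15% of their means across five sessions. Give a few of each sex saline, then a low concentration from your approved mouse protocol. Keep volume per body weight constant, and increase concentration in small steps on separate days only as needed. Take both measures before and after injection. Wait for each mouse to regain its original baseline before continuing.

If a single strength causes comparable, partial, reversible suppression in both sexes, adopt it. If not, try separate strengths matched on the fall in maximal rate, and evaluate celecoxib within each sex.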